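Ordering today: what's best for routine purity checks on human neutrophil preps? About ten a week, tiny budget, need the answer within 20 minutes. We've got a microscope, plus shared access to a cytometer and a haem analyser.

Order a Diff-Quik type stain kit and use your microscope. It takes about 15 minutes, costs very little per prep and readily distinguishes neutrophils from eosinophils and mononuclear cells, the usual contaminants. You'll also need slides, methanol if the kit has no fixative, immersion oil and trypan blue for a separate viability check.

- If you can borrow a cytocentrifuge, spin 50,000 to 100,000 cells at about 500 rpm for five minutes. Otherwise, resuspend a small pellet in 10 to 20 µL of serum or plasma and smear it gently. The protein keeps the cells intact.
- Air-dry completely, fix for 30 seconds, give five to ten dips in each stain, then rinse and dry.
- Count at least 200 cells under oil across several areas. At least 95% neutrophils is a common target, and it's worth counting 400 if you're borderline.

The cytometer is better when small amounts of monocyte contamination matter, as in cytokine or RNA work. Use CD66b, CD16 and CD14, with eosinophils appearing CD66b positive and CD16 low, but expect higher costs and 30 to 45 minutes. The haem analyser is handy for totals, but skip its differential if it's peroxidase-based, such as an ADVIA, because neutrophils lose peroxidase during isolation and some read as monocytes. Check other types against slides before trusting them for purity.

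Keep the stain jars capped and change the fixative often, as absorbed water spoils morphology.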